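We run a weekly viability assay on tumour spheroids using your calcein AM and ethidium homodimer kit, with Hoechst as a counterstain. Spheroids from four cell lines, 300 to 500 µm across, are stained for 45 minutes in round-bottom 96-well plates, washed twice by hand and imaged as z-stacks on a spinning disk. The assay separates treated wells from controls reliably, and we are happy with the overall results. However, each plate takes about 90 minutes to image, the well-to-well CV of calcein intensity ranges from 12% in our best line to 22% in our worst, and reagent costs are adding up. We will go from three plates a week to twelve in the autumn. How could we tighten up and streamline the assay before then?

The assay is sound, and my first change would be to drop the washes. Calcein AM and ethidium homodimer give little background, while hand washing moves and damages spheroids. Replace half the medium with 2x dye, and stagger plates so each gets the same staining time. If serum esterases raise the background, add one gentle half-volume exchange.

For speed, use a 10x objective, one field per well, 2x2 binning and about six planes 20 µm apart, starting at the spheroid's base. You get little useful signal beyond 100 µm anyway. Around 20 to 30 minutes per plate is a reasonable target.

To tighten the CV, plot calcein against spheroid diameter in your existing data. If they track together, mix the suspension frequently during seeding and spin plates at 200 g for three minutes. If edge wells stand out, fill them with PBS. Mean intensity or ethidium-positive area fraction will depend less on size than total intensity does.

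You can save reagent by reducing the staining volume to 50 µl, testing half-strength dyes and buying them separately. Keep calcein AM in dry, single-use aliquots.

Before autumn, run both protocols on duplicate plates of all four lines, and switch if Z′ and treatment effects hold up.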